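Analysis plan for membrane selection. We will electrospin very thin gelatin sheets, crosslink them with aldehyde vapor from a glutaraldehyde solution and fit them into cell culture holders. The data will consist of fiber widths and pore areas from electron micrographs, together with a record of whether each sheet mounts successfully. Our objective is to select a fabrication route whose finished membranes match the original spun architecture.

Final fiber widths reflect both spinning and humid vapor exposure, which can swell and merge gelatin. Atop thick polyvinylpyrrolidone (PVP) fibers, gelatin's fiber shape and width survive 60–120 minutes at room temperature, perhaps through moisture uptake by the PVP. That layer becomes a film that can assist mounting and subsequently dissolve.

We will therefore compare bare, foil-backed and PVP-backed sheets from one spin, each jarred separately and identically over 25% glutaraldehyde for 90 minutes. Crosslinked and washed measurements will be referenced to as-spun values. We will select bare sheets if fibrous and mountable, and otherwise try PVP first.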